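In adult mouse ventricular myocytes, 30 µM ranolazine prolongs action potential duration at 90% repolarization (APD90), even though it inhibits late sodium current in voltage clamp. The more selective blocker eleclazine (GS-6615), at 10 µM, shortens APD90, even in wild-type cells.

The usual reasoning is that blocking an inward current shortens the action potential, and that ranolazine's familiar off-target, the potassium current IKr, is negligible in these cells. But excluding one off-target does not exclude others. Confirming late current block does not tell you which way APD90 will move, and ranolazine's failure to shorten it does not show that late current is unimportant.

One untested explanation is that ranolazine acts on other currents, outweighing any shortening from late current block. Basal late current possibly contributes to normal mouse APD90, but eleclazine might instead shorten it through another target.

To shorten APD90 with a late current blocker in these cells, proceed as follows.

1. Use 10 µM eleclazine rather than 30 µM ranolazine.
2. Treat wild-type cells alongside any disease model. APD90 can fall by a similar percentage in both, so a response is not evidence of abnormally large late current.
3. Compare each cell's percentage change from baseline with time-matched vehicle recordings.
4. Before concluding that late current contributes to APD90, confirm that an unrelated selective blocker also shortens it.

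If you need ranolazine at another concentration or pacing rate, record APD90 before and during exposure, alongside time-matched vehicle. If APD90 lengthens relative to vehicle, try eleclazine instead. If it shortens, keep ranolazine as a shortening control for those conditions, without assuming that it acts selectively. If it is unchanged, confirm late current block and try another blocker, because opposing effects may cancel. This check detects prolongation without identifying its cause.

The opposite drug effects are established for acute exposure at 1 Hz and 35–37 °C in isolated cells from young adult male mice, both wild-type and Mecp2-null, a Rett syndrome model. Do not assume that lower concentrations, faster pacing or intact hearts avoid the problem.

Human repolarizing currents differ, and expecting ranolazine to shorten the corrected QT interval is right in patients with long QT syndrome type 3. Ranolazine also remains a sound choice for inhibiting late current in sodium-selective voltage clamp. When you need to shorten the mouse action potential, choose eleclazine.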